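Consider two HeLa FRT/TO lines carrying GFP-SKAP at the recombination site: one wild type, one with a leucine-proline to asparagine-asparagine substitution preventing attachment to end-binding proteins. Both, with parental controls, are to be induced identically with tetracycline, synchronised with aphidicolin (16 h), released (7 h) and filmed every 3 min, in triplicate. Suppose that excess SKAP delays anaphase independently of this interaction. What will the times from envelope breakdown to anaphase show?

Both GFP-SKAP lines will take longer than the parental cells to go from envelope breakdown to anaphase, and the mutant will be delayed about as much as the wild type.

The substitution disrupts the SxIP-type motif through which SKAP binds end-binding proteins. The mutant should therefore lose much of its ability to track growing microtubule tips, but it will still be present in excess. If excess SKAP causes the delay without using that interaction, removing the interaction leaves the cause in place.

One might wonder whether the two lines will carry comparable excesses, since a much less abundant mutant could appear to relieve the delay. That would require a substantial difference in expression or stability. Here both constructs occupy the same genomic site, use the same promoter and receive the same induction, and changing two residues in a short, flexible binding motif is unlikely to destabilise the protein. Similar levels are the reasonable expectation, and GFP brightness in the films will show them directly.

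The remaining treatments are shared. Parental cells also receive tetracycline and aphidicolin, so any effect of synchronisation is included in the reference time. Starting each cell's clock at envelope breakdown also removes differences in how soon cells reach mitosis after release.

As a rough guide, parental HeLa cells reach anaphase in 30–60 min, so frames every 3 min will readily resolve a delay of ten minutes or more. The supposition does not fix its size. Plot the cumulative percentage of cells entering anaphase against time, retaining cells still arrested when filming ends as censored observations, and compare medians across the three experiments. The wild-type and mutant curves should lie close together, both to the right of the parental curve.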